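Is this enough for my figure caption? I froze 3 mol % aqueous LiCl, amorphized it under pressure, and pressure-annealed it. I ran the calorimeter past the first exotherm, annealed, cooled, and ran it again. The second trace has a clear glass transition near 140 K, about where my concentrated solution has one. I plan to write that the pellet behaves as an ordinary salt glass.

Best answer: Magnify your first trace before writing that. With your preparation, even polyamorphic samples can rescan near 140 K. Look for the dense glass's separate transition around 120 K, before the exotherm. Finding it supports two distinct glassy states. If both traces instead share your concentrated solution's single large step, favor continuous relaxation. Heat release and a big halo shift occur either way. Published results conflict, so cross-check your own pellet by diffraction every 2 K: a jump with coexisting halos supports polyamorphism, while smooth movement favors relaxation.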